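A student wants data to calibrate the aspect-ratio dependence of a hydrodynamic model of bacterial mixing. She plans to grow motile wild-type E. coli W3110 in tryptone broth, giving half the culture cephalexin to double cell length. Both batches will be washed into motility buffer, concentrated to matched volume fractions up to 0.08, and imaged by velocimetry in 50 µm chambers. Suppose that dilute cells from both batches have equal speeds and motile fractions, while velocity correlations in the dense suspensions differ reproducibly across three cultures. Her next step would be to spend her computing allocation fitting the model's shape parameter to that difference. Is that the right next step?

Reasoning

The fit assumes that the dense suspensions differ only in the shape of individual swimmers, so I need to see whether the dilute controls carry over. A volume fraction of 0.08 means roughly 5 × 10^10 normal cells per milliliter. They could exhaust dissolved oxygen in minutes, but matched biomass should give both batches similar demand, and oxygen diffuses across 50 µm in about a second if a wall is permeable. Prompt imaging or a permeable chamber should handle that. Cells a few micrometers long also fit comfortably in the gap, whose effect on flow can be modeled.

What changes enormously is contact. With 0.05 cells per cubic micrometer, a speed of 20 µm per second and a cross section of a few square micrometers, each cell meets another several times a second. Even if only one encounter in a thousand sticks, clusters form within minutes. In a control a thousand times more dilute, the same process takes days.

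Would these cells stick? Wild-type W3110 can express antigen 43, a self-recognizing adhesin that drives autoaggregation, and ordinary washing should leave it in place. Longer cells offer more contact area, so the two batches need not clump equally. Clumps move as units and remove free swimmers, both of which alter velocity correlations. That difference could repeat faithfully across three cultures while dilute speeds stayed identical, and the shape parameter would absorb it.

I can't tell that aggregation caused her result, since elongation may well have a real hydrodynamic effect, but I think the risk is substantial enough to hold the allocation. She should first repeat the comparison in a flu deletion strain, which lacks antigen 43, confirming under the microscope that both lengths remain dispersed at 0.08 throughout the recording. The difference that remains is the one to fit.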